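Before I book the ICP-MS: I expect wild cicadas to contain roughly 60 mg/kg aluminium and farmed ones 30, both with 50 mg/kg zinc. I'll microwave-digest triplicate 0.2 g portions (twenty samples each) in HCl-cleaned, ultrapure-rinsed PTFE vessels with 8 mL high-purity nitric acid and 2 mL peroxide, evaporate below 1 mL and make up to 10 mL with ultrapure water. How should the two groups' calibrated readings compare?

Taking 0.2 g to 10 mL is a fiftyfold dilution, so 60 mg/kg aluminium becomes 1,200 µg/L, 30 mg/kg becomes 600 µg/L, and zinc comes to 1,000 µg/L in both groups. On the face of it, you get a twofold difference in aluminium and matching zinc.

Aluminium and zinc are both common contaminants, though, and evaporating the digest leaves behind whatever the reagents brought in, so could the background rival your samples? Each vessel will hold 12 or 6 µg of aluminium and 10 µg of zinc from the cicadas. High-purity acid and peroxide typically carry around 1 µg/L or less of each, so 10 mL adds roughly 0.01 µg. Allowing generously for the cleaned vessels, handling and instrument background, I'd estimate a total blank of a few to perhaps 20 µg/L. The top of that range is about 3% of your lowest expected reading.

Both groups share that blank, too, so it would only pull the ratio slightly towards one. Even left unsubtracted, 20 µg/L gives 1,220 against 620, a ratio of 1.97. To drag that down to 1.5 you would need 6 µg of stray aluminium in every vessel, which isn't realistic with acid-cleaned PTFE and these reagents. An occasional speck of dust would show up as an outlier among the triplicates, and the usual digestion blank takes care of the rest.

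These are strong signals for ICP-MS, so you may well dilute another ten- or twentyfold to fit your standards, and you would still be comfortably above instrument background.

Go ahead and book it. If your estimates are right, the wild digests should come out at about 1,200 µg/L aluminium, twice the farmed ones at about 600 µg/L, with zinc near 1,000 µg/L in both.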